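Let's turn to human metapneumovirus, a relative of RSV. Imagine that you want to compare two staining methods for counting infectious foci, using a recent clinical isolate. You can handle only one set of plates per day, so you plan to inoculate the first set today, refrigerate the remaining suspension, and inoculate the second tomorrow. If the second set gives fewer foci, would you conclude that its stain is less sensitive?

You have changed the storage history along with the stain, and refrigeration does not always preserve a virus. Cold-sensitive clinical RSV in suspension loses essentially all infectivity in a day at 4 °C. Over half of its prefusion F signal goes too, although total F is unchanged. The particles still attach to cells, but they fail to fuse. Keeping that virus at 20 °C saves most of its infectivity and some of its prefusion signal.

That behavior is established in RSV, so treat your metapneumovirus isolate's stability as unknown. To justify a day's wait, you would hold aliquots at both temperatures for that long and titrate them against untreated virus with a single stain. You would keep refrigeration for a titer near baseline, choose 20 °C if it did better, and shorten the hold if both declined.

Here, though, you can remove the wait cheaply. Take two matching frozen aliquots from one stock, and thaw one immediately before each day's inoculation. Then assign half of each day's wells to each stain, and compare the stains within each day.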